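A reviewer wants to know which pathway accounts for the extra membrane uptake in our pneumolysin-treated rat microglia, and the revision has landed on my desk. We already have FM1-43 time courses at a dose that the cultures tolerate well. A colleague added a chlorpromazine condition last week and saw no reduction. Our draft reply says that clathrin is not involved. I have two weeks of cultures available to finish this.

Before signing that reply, I need to know whether the microglia tolerated pneumolysin with chlorpromazine present. The drug can make a normally harmless toxin dose injurious, and its inhibition can disappear under those conditions. There is too little evidence to borrow a safe threshold, so I must find ours.

I will spend week one diluting the toxin stepwise, with solvent, drug, toxin and combined wells side by side. Each condition gets an uptake recording and a concurrent count of propidium iodide-positive cells per total cells. I want a dose that still drives uptake, leaves roughly 95% or more of cells unstained, and shows no drug-related rise in staining. Without one, I will abandon chlorpromazine.

After scaling traces to their first frames, I will divide toxin by solvent and combined by drug alone, then compare areas within each preparation.

Week two goes to dynasore and potassium depletion, with transferrin activity checks and the same staining. If chlorpromazine fails only in damaged cultures, last week's result cannot identify the pathway, and our sentence must go.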